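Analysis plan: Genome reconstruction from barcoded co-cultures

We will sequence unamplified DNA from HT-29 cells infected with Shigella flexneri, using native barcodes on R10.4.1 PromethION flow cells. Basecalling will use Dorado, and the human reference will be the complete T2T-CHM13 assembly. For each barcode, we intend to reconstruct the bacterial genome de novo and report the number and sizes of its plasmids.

Failure to align to the host will not count as proof of bacterial origin. For Shigella in cultured human cells analysed with R9.4.1 pores, Guppy, hg38 and Flye, assembling all non-host reads creates spurious plasmids from human repeats and entangles the chromosome with the largest plasmid. Restricting the input to reads marked by Dam, a methyltransferase that mammals lack, recovers the expected genome, although the chromosome can stay in a few pieces. That advantage is not established for our pores, software or complete host reference, so we will try selection alongside a control.

1. We will basecall with a 6-methyladenine model suited to R10.4.1 and retain the tags.
2. We will remove human-aligned reads and apply our usual quality filter.
3. From that pool, we will select reads whose own sequence contains at least one methylated Dam site.
4. We will assemble the whole pool and the selection separately under identical settings.

We will report the selected assembly wherever it has fewer human-repeat contigs and a simpler graph with no loss of bacterial sequence.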